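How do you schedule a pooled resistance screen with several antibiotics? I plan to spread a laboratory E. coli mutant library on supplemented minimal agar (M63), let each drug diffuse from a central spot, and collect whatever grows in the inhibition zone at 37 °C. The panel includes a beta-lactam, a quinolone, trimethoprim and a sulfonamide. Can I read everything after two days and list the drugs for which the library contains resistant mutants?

Read the first three at 48 hours, but give the sulfonamide seven days. With sulfacetamide and sulfamethoxazole under your conditions, resistant mutants, including deletions, take longer to form visible colonies in the zone. A two-day reading can therefore put the drug on your negative list by mistake. Trimethoprim does not share the delay, even though it also blocks folate synthesis.

Keep the sulfonamide plates at 37 °C and protect them from drying. Include plates of the parent alone, with the same lawn density and layout, and incubate them just as long so you can recognise background growth. On day seven, compare the two sets and pick your candidates. Allow a full week for retests in the same assay too. Healthy growth without the drug is no reason to shorten it, since these mutants grow normally there.

The week is working practice that does yield mutants. Without a direct comparison against earlier readings, its exact benefit and the shortest adequate wait are unknown. Mark an empty sulfonamide zone as pending on day two, and make the call on day seven.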